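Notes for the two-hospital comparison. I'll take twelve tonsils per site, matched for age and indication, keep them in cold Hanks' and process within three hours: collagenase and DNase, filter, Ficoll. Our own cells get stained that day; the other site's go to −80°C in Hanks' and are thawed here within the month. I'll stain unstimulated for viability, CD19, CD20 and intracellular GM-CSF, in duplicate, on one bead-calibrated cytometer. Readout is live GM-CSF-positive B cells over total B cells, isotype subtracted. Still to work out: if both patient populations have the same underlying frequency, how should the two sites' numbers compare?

Hanks' contains no cryoprotectant, so freezing at −80°C will rupture most of the other site's cells. Could the frequency survive if all B cells die equally? Not with this readout: dead B cells counted in the total inflate the denominator, while only live ones enter the numerator. Gating both on live cells would leave too few, unrepresentative survivors to measure a rare subset. The other site should therefore read much lower, possibly at background, despite equal true frequencies. Bead calibration cannot correct this, and freezing is completely confounded with hospital. I'll instead freeze both sites' cells slowly in serum with 10% DMSO, after checking split fresh and frozen samples for agreement.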